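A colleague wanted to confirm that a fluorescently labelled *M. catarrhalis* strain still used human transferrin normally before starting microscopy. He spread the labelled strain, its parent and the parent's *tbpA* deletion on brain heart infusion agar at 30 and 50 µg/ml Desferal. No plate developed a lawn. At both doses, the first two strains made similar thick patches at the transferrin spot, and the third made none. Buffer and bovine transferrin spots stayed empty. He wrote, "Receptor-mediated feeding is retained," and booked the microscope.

His conclusion is sound. A patch on an otherwise empty plate misleads when there is enough chelator to stop the lawn but too little to stop receptor-independent feeding at the spot. Under those conditions, a strain without the receptor grows too. Here the *tbpA* deletion failed in the same run at both doses, so that route was not supporting visible growth. The patches can be read at face value, and no further titration is needed.

To put numbers in the strain record, he can finish with the ordinary routine:

1. Grow the same three strains to log phase. Skip iron starvation beforehand, because it is unnecessary and reduces growth.
2. Dilute each culture to OD600 0.05 and spread 100 µl per plate, keeping the same medium and the same two Desferal concentrations.
3. Place 5 µl of iron-loaded human transferrin, at 50 mg/ml, directly on the agar. Add the buffer and bovine transferrin spots as before, far enough apart that patches cannot merge.
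4. Incubate all the plates together under his usual conditions, with five or six replicates for each strain and dose.
5. Confirm that the control spots and the deletion strain are blank, as he would in any run.
6. Resuspend each patch in 1 ml of buffered saline and measure OD600.
7. Compare the labelled strain with its parent within each dose, and report the averages with their spread.

These readings would reveal a modest difference in yield that the eye might miss, but his statement that the receptor pathway works already stands. He should record the medium, protein dose and chelator concentrations beside it, since those are the conditions he tested. He can keep his microscope booking.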